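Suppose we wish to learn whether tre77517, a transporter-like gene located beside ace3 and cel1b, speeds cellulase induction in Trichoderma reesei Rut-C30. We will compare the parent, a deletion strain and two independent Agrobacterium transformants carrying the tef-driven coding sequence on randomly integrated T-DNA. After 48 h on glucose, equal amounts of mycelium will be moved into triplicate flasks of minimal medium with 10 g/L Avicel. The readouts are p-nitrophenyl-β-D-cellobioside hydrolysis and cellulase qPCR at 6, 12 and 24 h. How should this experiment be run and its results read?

Wash the mycelium in carbon-free medium so that all strains start induction together. At each time, assay the supernatant and measure cel7a and cel7b transcripts against a stable reference such as sar1. Transcripts will be most informative at 6 h, when secreted activity may still be low.

Random T-DNA insertion could itself alter cellulase production, but two independent insertions are unlikely to do so in the same way. Agreement between transformants, with overexpression confirmed, therefore points to tre77517. They also test the gene away from its neighbours, so an accidental effect of the deletion on the cellulase activator ace3 could not explain their behaviour. Measuring ace3 and cel1b in the same cDNA helps to interpret a change seen only in the deletion.

Earlier rises in transcripts and activity in both transformants, with a delay in the deletion, mean that tre77517 speeds induction, even if the strains converge by 24 h. Acceleration with an unchanged deletion means that it can help but is dispensable. Matching curves indicate no detectable effect under these conditions.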